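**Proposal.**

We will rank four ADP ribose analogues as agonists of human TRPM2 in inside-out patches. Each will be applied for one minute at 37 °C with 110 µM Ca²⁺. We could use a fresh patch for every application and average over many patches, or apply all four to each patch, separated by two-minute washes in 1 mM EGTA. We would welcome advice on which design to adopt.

**Review.** The second design assumes that washing returns a protein to its empty starting state. Where binding is very tight, a small background supply can keep the site filled, and later additions then seem ineffective. Purified solute binding proteins can fail to respond to their true ligand in a melting assay, probably because they still carry ligand from the host.

The lingering ligand here would be Ca²⁺, although it acts by keeping the channel unavailable. Channels inactivated during the first application won't recover in EGTA, whose 1 nM free Ca²⁺ probably traps them. Later analogues would look weak merely because they came later.

I recommend fresh patches. If you need a paired confirmation, wash with 10 mM CDTA, which lowers calculated free Ca²⁺ to a few picomolar. Exclude Mg²⁺, which competes for it, and all agonist, since ADP ribose stabilises the inactivated state. Even this restores only part of the current, and the restored channels inactivate unusually quickly. Shorten those applications to 1–2 s, use few of them, and bracket each analogue with an ADP ribose reference.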